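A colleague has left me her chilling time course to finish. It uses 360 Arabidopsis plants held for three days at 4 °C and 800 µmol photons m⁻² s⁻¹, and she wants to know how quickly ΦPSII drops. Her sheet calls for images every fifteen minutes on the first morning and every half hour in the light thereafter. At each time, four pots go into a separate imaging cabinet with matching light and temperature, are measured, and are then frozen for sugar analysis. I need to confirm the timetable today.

Fifteen minutes would worry me if the same chilled plants were being pulsed for days, since saturating pulses repeated more often than hourly can inhibit them. Here, though, each plant is measured once and harvested, and those still waiting are outside the cabinet. No reading can carry damage from an earlier pulse.

I'll keep her timetable and let the speed of the response decide the spacing. For each plant I'll calculate ΦPSII = (Fm′ − F′)/Fm′, then plot the mean and standard error against time, treating the plants as independent samples.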